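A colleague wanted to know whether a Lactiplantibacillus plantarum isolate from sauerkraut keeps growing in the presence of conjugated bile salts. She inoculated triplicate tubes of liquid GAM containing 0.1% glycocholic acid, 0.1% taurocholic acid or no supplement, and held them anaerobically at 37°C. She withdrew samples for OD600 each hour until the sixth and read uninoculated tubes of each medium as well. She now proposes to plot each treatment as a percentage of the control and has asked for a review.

Subtract the matching uninoculated reading from every measurement, then compute 100 × supplemented OD600 / unsupplemented OD600 for each hour, as she intends. Plot the means with the spread among replicates. A curve near 100% means that turbidity kept pace with the control, while a falling curve means that it lagged.

A reviewer should pause over this design when the GAM contains 0.1% glycodeoxycholic acid. There is some evidence that such cultures stiffen during incubation until they cannot be sampled properly, which is why that salt is started at 0.05% for a six-hour run. Her glycine conjugate, however, is glycocholic acid, a different compound with a similar name. Both it and taurocholic acid are suitable at 0.1%, as taurodeoxycholic acid would also have been. Her concentrations and readings can stand, and no rerun is called for.

The axis should read "OD600 relative to control," because cloudiness does not distinguish living cells from dead ones. Colony counts would be needed to show killing, but her present data answer the question about growth.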